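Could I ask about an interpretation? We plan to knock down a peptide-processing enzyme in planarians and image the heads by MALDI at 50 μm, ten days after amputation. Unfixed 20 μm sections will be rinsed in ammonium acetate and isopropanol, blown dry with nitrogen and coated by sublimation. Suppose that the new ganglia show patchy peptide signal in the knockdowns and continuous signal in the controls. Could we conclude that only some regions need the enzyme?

Not from that preparation alone. You would be treating empty places on a map as biology, just after evaporating a liquid out of a very weak material. Weak, porous materials can tear at that stage, probably because surface tension tugs on the pore walls as the liquid retreats.

Your weak material is the unfixed section, particularly its regenerating part. A split or a missing flake gives little peptide signal, just as an area without processing would. If the knockdown also makes new tissue frailer, those heads could look patchier even with normal peptide levels.

Rinsed planarian sections do crack under nitrogen, on a scale that affects 50 μm images, and they crack in a desiccator too. Dry both groups with supercritical CO₂ instead. Move them straight from the isopropanol rinse into enough isopropanol to cover them in a critical point dryer, exchange it for liquid CO₂, and hold above 31 °C and 1200 psi for 4 min before releasing the pressure slowly with the chamber warm. This minimizes cracking while keeping neuropeptides detectable in the ganglia. The evidence is qualitative and some tissue may still be lost, so photograph each section before rinsing and after drying, and count a dark patch only where the tissue is intact.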